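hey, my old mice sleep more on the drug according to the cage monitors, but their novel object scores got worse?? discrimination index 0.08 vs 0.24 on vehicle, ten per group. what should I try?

My best bet is that they're still drowsy during training or testing, so first try moving the dose further from the task. Check the spread too, because 0.08 versus 0.24 with ten per group can be noise. Compare the groups directly, and each against zero.

Your existing videos are the quickest way to separate the causes. Score them blind for distance moved and object exploration in both sessions.

1. Residual sedation is likeliest if treated mice move or explore less, especially as old animals often clear drugs slowly. Dose at lights on and run the task in the following dark phase, or try half the dose.

2. They may have learned less because they sampled less. If exploration was low during training, train each mouse to 20 seconds of total object exploration, capped at ten minutes. Set exclusion rules beforehand, since an index based on a few seconds is unreliable.

3. The drug may impair memory directly, particularly if it is anticholinergic or acts on GABA-A receptors. Suspect this if exploration is normal but discrimination is poor. Dose immediately after training and test at 24 hours. Recovery points to a problem during learning, while a persistent deficit suggests impaired consolidation or lingering drug.

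4. The extra sleep may be quiet wakefulness or poor quality sleep. Cage monitors can't reliably tell, so record EEG in a few mice if the deficit survives the timing change, looking at REM, delta power and bout length.

For the next run, I'd compare vehicle, half dose and full dose, given after training near the start of the light phase, with about 15 mice per group if possible. Habituate them to the arena for two or three days, and use fresh, counterbalanced objects. If treatment has to be chronic, test after a washout of at least five half-lives instead.

If the deficit persists at every dose that increases sleep, try an orexin antagonist as a comparator, since these tend to spare memory in rodents.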